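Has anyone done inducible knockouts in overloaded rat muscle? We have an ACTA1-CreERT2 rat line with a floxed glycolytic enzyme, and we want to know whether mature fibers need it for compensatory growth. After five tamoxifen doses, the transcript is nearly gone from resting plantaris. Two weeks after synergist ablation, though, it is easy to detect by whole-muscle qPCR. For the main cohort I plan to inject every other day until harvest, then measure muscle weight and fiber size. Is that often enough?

I would drop the postoperative injections altogether, because they change which cells you are testing.

Your resting muscle shows that Cre worked. After ablation, the homogenate also contains RNA from expanding progenitors, infiltrating cells and freshly fused nuclei, all with intact alleles. Some rebound is expected.

The catch with chasing it is that ACTA1 comes on during myogenic differentiation. Tamoxifen given then can knock out your enzyme in satellite cell descendants, probably while they are still unfused. Should they need it for fusion, you could lose over half the hypertrophy, see weaker Akt signaling and more fibrosis, and wrongly blame mature fibers for all of it.

Give your five daily doses to all groups, including Cre-negative controls, finishing two weeks before surgery. Then give nothing through harvest. Two weeks is a cautious choice that has not been optimized, so wait longer if the enzyme turns over slowly. Use unoperated muscle to document the knockout.

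Next, quantify the rebound. In situ hybridization will show how much transcript is actually inside fibers. Count nuclei per fiber in sham (N0) and overloaded (N1) muscle, and estimate the share of intact myonuclei as 1 − e × N0/N1, where e is the starting myonuclear recombination efficiency. If plenty of expression returns and growth is normal, you cannot call the enzyme dispensable.

Make cross-sectional area your endpoint, since swelling can inflate weight. Look for new fibers with embryonic myosin at about one week, as the stain is mostly gone by two.

The support for this concern is indirect and comes from mice, and labs disagree, so test it in your rats. Sort myogenic cells 3–7 days after surgery, keeping the differentiating ones, and assay the deleted allele against vehicle controls. Extend the washout if tamoxifen has caused recombination there.

If you suspect masking, run your proposed schedule as an extra arm, reported as deletion in fibers plus differentiating progenitors. A Pax7-CreERT2 comparison would help, if you can get one.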